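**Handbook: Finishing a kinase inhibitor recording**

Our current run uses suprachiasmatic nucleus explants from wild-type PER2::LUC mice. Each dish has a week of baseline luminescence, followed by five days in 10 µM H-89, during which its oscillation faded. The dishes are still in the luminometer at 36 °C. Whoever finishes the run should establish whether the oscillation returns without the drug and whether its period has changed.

1. Confirm the genotype, because it determines the schedule. Bmal1-null explants usually need a second washout after days in H-89 or MDL-12,330A. These explants are wild type and should restart immediately, so use the ordinary single change.
2. Move each insert into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Using a new dish limits drug carryover.
3. Give vehicle controls the same transfer, because fresh medium can itself alter phase and amplitude.
4. Seal the dishes to prevent evaporation and record at 36 °C for about a week. This provides enough cycles to estimate a period.
5. Subtract baseline drift and look for repeated peaks. A solitary peak may only be a response to handling.
6. Compare each explant's peak-to-peak intervals with its own baseline, then compare that change with the change in controls. Expect intervals near 24 hours, varying by roughly an hour.
7. Report the fraction recovering and the change in period. This one recording window answers both questions.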